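Mass spectrometry is used to find where the small protein ubiquitin is attached to others. Its link to cysteine is often thought too delicate for sample preparation. However, given abundant material and no reducing agent, enough can withstand boiling and digestion to identify the site. A method that needs only a remnant can tolerate much damage.

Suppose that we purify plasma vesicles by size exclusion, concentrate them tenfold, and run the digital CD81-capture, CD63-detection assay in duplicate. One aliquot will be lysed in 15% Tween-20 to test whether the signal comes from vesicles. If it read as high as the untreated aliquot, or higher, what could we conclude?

This test equates damage with loss of detection, which fails wherever leftovers are sufficient. Like the surviving peptide, a membrane fragment with both markers still registers. Declaring the signal non-vesicular could therefore condemn a good preparation.

The result would not settle the question. On limited evidence, Tween-20 can boost true vesicle signal about 2.7-fold, probably by creating more such fragments, while prolonged sonication brings it near background. Use this control instead:

1. Split a detergent-free preparation into matched aliquots.
2. Sonicate one for 20 minutes, keeping it cool. On first use, compare 0, 5, 10, 20 and 30 minutes.
3. Assay equal inputs beside a blank.
4. From average enzymes per bead, calculate (treated − blank)/(untreated − blank), which should approach zero.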